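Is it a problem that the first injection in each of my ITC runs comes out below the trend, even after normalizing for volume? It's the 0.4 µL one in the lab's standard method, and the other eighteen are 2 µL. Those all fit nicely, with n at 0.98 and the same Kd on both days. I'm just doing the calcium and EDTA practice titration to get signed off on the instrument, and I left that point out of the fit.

No, that's normal, and leaving it out of the fit is the right thing to do. A little titrant diffuses out of the syringe tip during equilibration, and any slack in the plunger drive also reduces the first delivery. Normalizing doesn't correct this because the software uses the volume you requested. Your lab's method makes that injection only 0.4 µL so that you can discard it while losing very little of the curve.

Exclude its heat from the fit but keep the injection in the volume history, which the usual software does automatically when you remove the point.

With eighteen well-fitted injections, an n of 0.98 and the same Kd on both days, your runs sound ready for sign-off. Just note that the first point was excluded, and do the same with your real samples.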